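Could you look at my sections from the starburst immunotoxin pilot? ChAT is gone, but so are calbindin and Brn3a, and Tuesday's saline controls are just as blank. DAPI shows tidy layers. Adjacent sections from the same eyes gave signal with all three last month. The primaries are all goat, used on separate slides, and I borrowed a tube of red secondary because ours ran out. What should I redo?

Redo just the staining, with a fresh donkey anti-goat secondary. From your description, the borrowed tube is the likeliest culprit, since all three markers failed, including in saline controls, and these eyes stained last month. Nothing here calls for new injections.

Read the tube's label first. It must say anti-goat, and a secondary raised in goat, such as goat anti-rabbit, is an easy mix-up. Check the dye too, because a far-red one like Alexa 647 will look blank through your usual red filters. If both are right, the tube may have deteriorated, or goat serum in the block may have soaked up the secondary. Use 5% donkey serum.

Before spending lesion sections, stain saline sections for ChAT with the borrowed and fresh secondaries side by side, at about 1:500 for one to two hours, plus a no-primary control. If only the fresh one works, rerun the set. If neither does, image one of last month's slides to check the microscope, then try fresh buffers and newly cut sections.

You can probably rescue Tuesday's slides if the secondary was against the wrong species, as the primaries should still be bound. Soak off the coverslips in PBS, reblock and apply the correct one. Judge the lesion only once the saline controls show both ChAT bands.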